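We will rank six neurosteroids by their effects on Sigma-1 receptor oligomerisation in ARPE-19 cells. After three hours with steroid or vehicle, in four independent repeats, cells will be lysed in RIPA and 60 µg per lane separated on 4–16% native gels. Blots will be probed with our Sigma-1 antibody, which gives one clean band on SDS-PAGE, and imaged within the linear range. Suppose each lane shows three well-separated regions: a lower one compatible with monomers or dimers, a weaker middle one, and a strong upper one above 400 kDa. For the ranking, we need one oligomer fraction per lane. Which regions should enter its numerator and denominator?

The obvious fraction is middle plus upper over all three regions. The strong upper region would dominate it, so I need to know what that signal represents. The blot reports antibody binding to whatever migrated there after RIPA extraction.

Saturation and overlap do not worry me, given linear imaging and well-separated regions, and a within-lane ratio cancels loading differences. The clean SDS band makes an unrelated antigen less likely, although it does not establish specificity under native conditions.

Sigma-1 is about 25 kDa, so a species above 400 kDa contains many copies or a good deal of something else. The receptor can form large homo-oligomers. However, it is also an ER membrane protein that binds BiP and other partners, and receptor in mixed complexes, lipid-detergent particles or aggregates could run in the same place. All would collapse to one clean band in SDS. RIPA makes this a practical concern, because its SDS and deoxycholate can both split real assemblies and partly unfold proteins, which may then aggregate. Four repeats would simply reproduce that behaviour, and vehicle normalisation would not rescue the ranking if steroids differ in their effects on partner binding or detergent stability.

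Could I just omit the upper region? If it holds real oligomers, a steroid driving middle species upwards would then appear to reduce oligomerisation. Putting it only in the denominator has the same fault. The choice could reverse the ranking, and these blots cannot make it for me.

I would therefore hold the ranking until vehicle and treated samples have been compared in RIPA and a mild detergent such as digitonin, with high-speed clearing, and a knockout or knockdown lane run alongside. If the upper region is specific and survives, I would use middle plus upper over all three, described as receptor in larger complexes. If it proves artefactual, I would use middle over lower plus middle from the mild extracts. Counting it as oligomer now carries a serious risk of ranking the steroids by extraction behaviour.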